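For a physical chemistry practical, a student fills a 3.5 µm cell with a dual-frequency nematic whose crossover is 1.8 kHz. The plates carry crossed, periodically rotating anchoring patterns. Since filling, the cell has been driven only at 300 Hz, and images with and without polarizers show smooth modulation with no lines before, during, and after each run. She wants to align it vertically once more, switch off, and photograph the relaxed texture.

The images show no lines at any stage, even without polarizers, so this cell is already in its line-free texture.

Question 1. Which drive should she use?

She should apply 300 Hz at her usual amplitude, wait for mostly vertical alignment, and turn it off. Positive dielectric anisotropy raises the director, and the anchoring restores the smooth modulation. She can take her photograph once the image stops changing.

Question 2. When would that procedure fall short, and why is it adequate here?

It would be unreliable if a metastable disclination grid had been written. Raising the bulk director can leave the grid's structure intact enough to return at zero field. She would then sweep down through the crossover, letting fluctuations disrupt the lines before the hold. Her cell has no grid to disrupt.

Question 3. Why can she trust that the grid is absent?

Crossed polarizers can conceal lines in fine patterns, but she also looked without them. The history agrees, since she never applied the high frequency used to write a network.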